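An analyst seeking the metabolite behind a drug's effect would naturally expect it to build up in treated cells. It may actually dwindle there, possibly through export, while remaining too dilute in the medium to register. The general difficulty is that any amount is a balance of supply and removal, so it cannot measure one unless the other is known.

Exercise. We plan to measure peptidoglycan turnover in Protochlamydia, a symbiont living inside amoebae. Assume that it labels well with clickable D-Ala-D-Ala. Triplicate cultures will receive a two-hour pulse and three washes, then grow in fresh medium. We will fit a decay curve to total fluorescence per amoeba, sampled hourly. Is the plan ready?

Solution. Wall label, like the cellular metabolite, has both a source and a sink. The analyst neglects the sink, whereas we have assumed that washing removes the source. Any continued supply would make turnover appear too slow, so our control must act on incorporation.

In Chlamydia trachomatis, retained probe sustains the signal despite rapid turnover, and excess unlabelled dipeptide scarcely helps. For this symbiont that is only a suspicion, and its wall may really be stable. Find a fast, reversible inhibitor that prevents labelling when given with probe. MP265 at 125 µM works in Chlamydia, but another blocker may be needed here. Compare inhibitor and vehicle chases at 0, 5, 15, 30, 45 and 60 minutes, then hourly, checking viability. Also remove the inhibitor after an hour and look for signal returning without probe. If the chases agree, keep the ordinary one. If label falls under the block and rebounds afterwards, fit the blocked curve and report loss during arrest.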